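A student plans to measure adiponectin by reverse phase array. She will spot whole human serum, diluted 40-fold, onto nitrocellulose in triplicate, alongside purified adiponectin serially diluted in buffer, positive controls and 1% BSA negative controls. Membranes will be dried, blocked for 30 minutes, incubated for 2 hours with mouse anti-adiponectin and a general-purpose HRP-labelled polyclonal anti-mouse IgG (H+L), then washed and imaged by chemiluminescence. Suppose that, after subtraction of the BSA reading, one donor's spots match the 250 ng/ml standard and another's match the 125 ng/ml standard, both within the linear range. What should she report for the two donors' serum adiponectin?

The secondary antibody is not described as cross-adsorbed against human IgG, which every serum spot contains. At roughly 10 mg/ml in serum, IgG is still about 250 µg/ml after dilution, 1,000 to 2,000 times the apparent adiponectin. Even 0.1% cross-reactivity could rival the intended signal, and unadsorbed anti-mouse H+L antibodies commonly exceed that. Subtracting BSA cannot correct for it.

She should therefore report neither concentration yet. Multiplying by 40 gives a plausible 10 and 5 µg/ml, but both values, and their twofold difference, could largely reflect the donors' immunoglobulins. She should repeat the assay with a human-adsorbed secondary or directly labelled primary, checking that serum spots are blank without the anti-adiponectin.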